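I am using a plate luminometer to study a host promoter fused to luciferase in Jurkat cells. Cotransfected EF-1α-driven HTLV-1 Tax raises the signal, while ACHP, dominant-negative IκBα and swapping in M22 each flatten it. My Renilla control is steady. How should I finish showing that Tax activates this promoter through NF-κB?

Your signal arises from Tax protein, which NF-κB helps stabilize in T cells. All three manipulations can therefore deplete Tax, despite EF-1α and steady mRNA or Renilla. Labs differ on this, so check by quantitatively blotting the assayed lysates. If Tax falls, titrate wild-type plasmid in uninhibited cells at constant total DNA and plot activation against Tax protein. At matched Tax, calculate (observed fold change − 1) / (expected fold change − 1). Provided expected activation clearly exceeds baseline, values well below one support your model, while values near one could reflect Tax loss alone.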